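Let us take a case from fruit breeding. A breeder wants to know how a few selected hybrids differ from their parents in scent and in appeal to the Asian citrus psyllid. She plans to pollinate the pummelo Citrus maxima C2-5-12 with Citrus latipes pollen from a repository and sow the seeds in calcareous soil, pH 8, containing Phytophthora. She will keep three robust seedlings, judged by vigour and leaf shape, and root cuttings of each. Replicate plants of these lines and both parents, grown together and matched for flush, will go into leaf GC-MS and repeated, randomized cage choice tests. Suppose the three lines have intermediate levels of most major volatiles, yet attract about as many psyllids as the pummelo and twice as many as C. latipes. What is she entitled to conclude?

I first wonder whether the pollination really produced hybrids, since stored pollen can be weak and selfing could explain pummelo-like attraction. But pummelos are generally self-incompatible and produce sexual rather than nucellar seedlings. Leaf shape offers another check, and intermediate levels of most volatiles in all three lines would be surprising from selfing. A few DNA markers would confirm parentage, but I think error is unlikely.

Then I consider what else the soil does. High pH limits iron uptake and Phytophthora damages roots, and either can alter leaf scent. However, she tests new flush on rooted cuttings grown alongside the parents, so little of that stress should persist. The soil also selects which genotypes survive, which would matter if she were describing the whole progeny, but her question concerns these selected lines.

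I think she can conclude that, under these conditions, the three hybrids are intermediate in most major volatiles yet about as attractive as the pummelo and twice as attractive as C. latipes. Their intermediate scent has not brought the lower appeal of C. latipes with it. She cannot yet say which compounds or other cues drive choice, or extend the result to the whole cross or to field resistance.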